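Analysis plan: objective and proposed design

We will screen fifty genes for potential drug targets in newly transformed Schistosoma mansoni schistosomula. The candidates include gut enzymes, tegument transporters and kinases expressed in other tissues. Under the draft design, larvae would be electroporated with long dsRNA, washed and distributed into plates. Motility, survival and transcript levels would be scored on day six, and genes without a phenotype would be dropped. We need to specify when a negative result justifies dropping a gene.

A negative result will count only after knockdown is confirmed, and the draft delivery will be revised. Washing after the pulse leaves gut transcripts nearly intact and tegument transcripts at about half, so useful targets could be discarded. Soaking alone depletes both by more than three quarters, as would be expected if the larvae ingest dsRNA from the medium.

The default will be six days in 30 µg/ml long dsRNA without a pulse, using about 400 worms in 1 ml of Basch Medium 169 with 5% serum. Doses will never exceed 90 µg/ml.

As performance varies between laboratories, a pilot will compare soaking with our electroporation protocol for gut, tegument and kinase targets. It will use at least two batches, irrelevant-dsRNA controls for each method and day-six qPCR. Soaking will be adopted wherever it is adequate and no weaker.

Some transcripts outside the gut and tegument fall by only about half on soaking, even at a higher dose. Any poorly silenced gene without a phenotype will therefore stay on the list for a comparison of delivery methods.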